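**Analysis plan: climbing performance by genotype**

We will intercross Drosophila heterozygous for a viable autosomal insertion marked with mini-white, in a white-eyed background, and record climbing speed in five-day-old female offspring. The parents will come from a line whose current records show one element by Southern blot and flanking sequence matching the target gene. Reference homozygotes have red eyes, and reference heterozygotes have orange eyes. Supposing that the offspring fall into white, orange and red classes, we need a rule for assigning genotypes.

Genotype is conventionally read from eye colour, whose weakness is that it reports a transgene at any location. In an unverified stock, a darker class can represent a second insertion that has separated from the intended allele. That situation calls for keeping each shade as a line and identifying the allele by PCR across the transposon–gene junction.

Our line has a single element at the correct site, so no other insertion is available to segregate. With age and sex fixed, the established difference between orange and red reflects one copy versus two. Separate lines and further junction testing are unnecessary.

We will score eyes against reference females of the same age before testing, and code the vials so that the analyst does not know their class. Class counts will be reported beside the expected 1:2:1 ratio. Climbing speed will be compared between each carrier class and its white-eyed siblings, with vial as the unit of replication.

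White flies will be analysed as non-carriers, orange flies as heterozygotes and red flies as homozygotes.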